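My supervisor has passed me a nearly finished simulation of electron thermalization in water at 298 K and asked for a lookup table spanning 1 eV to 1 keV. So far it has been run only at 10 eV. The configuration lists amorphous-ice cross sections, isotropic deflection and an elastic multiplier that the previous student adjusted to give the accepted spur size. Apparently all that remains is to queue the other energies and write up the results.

The elastic multiplier is what catches my eye. Ice values scatter too feebly for the liquid, stretching distances especially below 20 eV, and this factor hides that at one energy. It cannot also fix both ends of my table, and matching the spur size it was tuned to validates nothing.

I will remove it and load elastic mean free paths derived from liquid microjets for energies under 100 eV, setting σ_el = 1/(nλ_el) with n = 33.4 nm⁻³. Their own angular data must come with them, since treating these total cross sections as isotropic would overstate momentum transfer roughly 3–10 times. I will sample θ with weight (dσ/dΩ)sin θ, choose azimuths uniformly, and check σ_el(1 − ⟨cos θ⟩) against the liquid momentum-transfer values. Ice remains useful for vibrational losses.

Reports from other groups are mixed, so the replacement needs testing too. One unchanged configuration should match photoinjection distances under 2.5 eV, give the radiolysis root-mean-square separation of around 7–8 nm at 8–14 eV, and roughly follow continuous-slowing-down ranges near the top of my table.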